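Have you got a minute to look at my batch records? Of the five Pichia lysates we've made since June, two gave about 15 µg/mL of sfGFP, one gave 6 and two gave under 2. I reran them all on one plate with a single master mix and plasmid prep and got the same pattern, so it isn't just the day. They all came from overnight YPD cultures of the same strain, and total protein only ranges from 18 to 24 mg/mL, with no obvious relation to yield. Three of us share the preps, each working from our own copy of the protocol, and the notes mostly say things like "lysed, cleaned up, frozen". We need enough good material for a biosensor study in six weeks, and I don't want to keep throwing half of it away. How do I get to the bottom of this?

My best bet is that your three protocols have drifted apart, most likely at harvest. An overnight YPD culture can be anywhere from exponential to stationary, and translation activity falls as growth slows without much change in total protein. Next I'd suspect lysis, particularly heating, followed by cleanup, where different spins or desalting can lose ribosomes or leave inhibitors.

Today, compare the three copies and have each person describe what they actually do. Match the five batches to operator, inoculum, culture time and any recorded OD. Also mix your best and worst lysates equally, alongside the best diluted equally with lysate buffer. If the mixture does worse than the buffer control, suspect an inhibitor or nuclease. Otherwise, the bad lysate probably lacks active machinery. Try desalting a poor batch again and titrating magnesium in 2 mM steps, which might rescue it. If your mix runs on a glycolytic source such as fructose bisphosphate, though, desalting or dialysis may itself remove small molecules that glycolysis needs. In that case, try the poor batches with creatine phosphate and creatine kinase, and leave part of the next prep undesalted.

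Next week, grow one culture to an OD600 of about 2 to 4 and split it among the three of you to process as usual, recording temperatures, spins and timings. Leave some growing to your longest overnight time for one person to process too. Differences between people implicate handling, while a poor late harvest implicates growth. If people differ, swap crude lysates before cleanup on a repeat run to locate the step.

Then adopt one protocol with a fixed harvest OD, cold lysis, spins specified in g, defined buffer exchange (if any) and single-use aliquots snap-frozen for storage at minus 80 °C. Use a batch sheet that asks for actual numbers. If the cause is still unclear after two weeks, have whoever made the best batch do every prep from exponential cultures.

Spend weeks three and four making about 50% more than you need. Test each batch against a saved good lysate, pool those reaching around 12 µg/mL, and run the whole biosensor study on that pool.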